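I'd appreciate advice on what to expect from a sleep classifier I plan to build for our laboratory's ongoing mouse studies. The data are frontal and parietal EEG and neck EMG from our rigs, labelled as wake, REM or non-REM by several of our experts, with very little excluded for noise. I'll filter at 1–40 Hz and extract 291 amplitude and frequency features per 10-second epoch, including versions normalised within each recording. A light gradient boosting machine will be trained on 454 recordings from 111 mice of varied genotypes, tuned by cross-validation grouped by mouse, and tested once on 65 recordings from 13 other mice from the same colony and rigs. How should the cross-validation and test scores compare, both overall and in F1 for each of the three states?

The signal begins as cortical rhythms and muscle tone, and picks up electrode and rig characteristics on the way in. Filtering removes slow drift and much of the fast EMG, but retains delta, theta and enough muscle activity to separate the states. Normalising within recordings reduces gain differences and uses no labels, so it leaks no answers. Ten-second epochs then merge brief arousals and transitions into single labels, where your experts will sometimes disagree. Since little is excluded, noisy epochs reach both evaluations alike.

At training, the model could absorb your equipment's quirks and your scorers' habits. That could matter in another laboratory, but your test mice and intended studies share the same colony and rigs, so it does not undermine this estimate. Grouping by mouse prevents recognition of individual animals from inflating cross-validation. Choosing the best tuning result adds some optimism, but with 111 mice it is probably under a percentage point, and training the final model on all of them partly offsets it.

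At the final tally, wake and non-REM dominate the overall score, while REM contributes few epochs and proportionally more boundaries. The test also rests on 13 animals, so one poor implant or unusual genotype could move REM F1 by a few points while barely changing accuracy.

I would expect cross-validation and test scores to be close, with overall accuracy roughly 94–96% and a gap of about one or two points at most, in either direction. As rough estimates for both evaluations, F1 should be 0.95–0.98 for wake, 0.93–0.96 for non-REM and 0.85–0.92 for REM, with REM showing the largest gap and variation between mice. That would be a fair guide to performance in your ongoing studies.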